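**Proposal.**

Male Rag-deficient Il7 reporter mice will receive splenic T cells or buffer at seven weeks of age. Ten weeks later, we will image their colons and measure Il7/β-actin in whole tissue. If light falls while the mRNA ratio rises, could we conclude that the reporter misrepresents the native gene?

**Review.** Only one of these measurements has a denominator, and anything that alters it can separate them. With the calcium dye Fura-2, unequal fading of two signals shifts their ratio without any change in calcium.

Here, T cells reverse epithelial overgrowth, removing Il7 and actin RNA together. Imaging sees a loss that qPCR mostly cancels, so you might condemn a faithful reporter.

Opposite results can both be right. The remaining cells may express more Il7, probably because T cells consume the IL-7 that represses it. Evidence across labs is mixed, so check by counting epithelial cells at the same harvest. Divide the fold change in light by the fold change in cell number, and question the reporter only if that estimate still opposes qPCR.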